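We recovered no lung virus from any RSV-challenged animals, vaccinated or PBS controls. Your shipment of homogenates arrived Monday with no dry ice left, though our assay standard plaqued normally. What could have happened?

Most likely the homogenates warmed in transit and the virus died. RSV loses infectivity quickly once thawed, especially in lung homogenate without stabilizer. Your standard shows that the cells and assay work, but it didn't make the trip. With the PBS controls negative, these results say nothing about protection.

The quickest check is RSV RT-qPCR on the PBS homogenates, because RNA usually survives warming much better than infectivity does. Plenty of RNA would point to infection followed by loss of viability. We should also titrate any aliquots retained at minus 80, on site or after reshipping. Plaques from those would confirm shipping damage and rescue the study.

If RNA is low or absent too, suspect the challenge, such as a weak stock or poor intranasal delivery. Check the inoculum back-titration and confirm that harvest was around day four or five. If RNA is high but retained aliquots don't plaque, look at delays or thawing during processing.

For the next shipment, we should use homogenates snap-frozen in a sucrose stabilizer such as SPG, sent overnight on Monday or Tuesday with several days of dry ice, a temperature logger and a virus aliquot of known titer. Half should stay behind. If no good aliquots remain, qPCR can still compare the groups, but infectious titers would need a repeat challenge.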